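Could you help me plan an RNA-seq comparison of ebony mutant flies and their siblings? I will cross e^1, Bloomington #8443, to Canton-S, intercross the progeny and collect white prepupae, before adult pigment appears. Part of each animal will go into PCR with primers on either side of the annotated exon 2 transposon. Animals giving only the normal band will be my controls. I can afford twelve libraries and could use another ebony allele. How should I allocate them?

A rushed analysis could compare mislabelled groups, with mutants hidden among your controls. In Drosophila stocks #8443 and #1658, e^1 DNA gives a band close to the wild-type size across that site. Not every lab gets the same result, so begin with a test of your own material.

First, amplify DNA from dark e^1 homozygotes, Canton-S and their first-generation heterozygous offspring, alongside a template-free tube. A band in that tube means you must clear the contamination and start again.

Second, compare the lanes. Three distinguishable patterns mean your plan can stand. An empty mutant lane calls for amplifying another locus to prove that the DNA is usable, then trying long-range PCR or an added transposon primer. If mutants amplify but they or the heterozygotes look like Canton-S, the assay cannot sort your prepupae.

Third, if it fails, change to e^11, Bloomington #497. Primers on either side of its deletion yield a fragment roughly 500 bp smaller than normal. Outcross it to Canton-S, for which six generations is workable, to limit background differences in expression.

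Fourth, if you change, verify the mutant by western blot against wild type. A workable starting point is 15 flies per sample and rabbit polyclonal anti-Ebony at 1:1000 in 3% BSA, with your own antibody titrated. Don't judge it by ebony read counts, since adult e^11 males have raised mRNA but no detectable protein.

Finally, make six independent libraries per homozygous genotype, balance them across preparation batches, and confirm key phenotypes by RNAi, because alleles can differ.

The scientist asks, "Can I count on e^11 working with just a piece of one prepupa?"

The expert replies, "No. The size difference is known, but performance in single animals and heterozygotes isn't established. Extract equally small pieces from known heterozygotes, and start collecting when they show both bands."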